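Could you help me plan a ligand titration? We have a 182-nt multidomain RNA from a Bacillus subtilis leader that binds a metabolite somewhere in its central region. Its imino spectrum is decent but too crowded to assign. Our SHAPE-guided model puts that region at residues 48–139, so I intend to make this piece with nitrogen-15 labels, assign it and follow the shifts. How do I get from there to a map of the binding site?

Settle the ends before buying label. Even SHAPE-guided boundaries can give a misfolded piece, and you would then map the wrong structure.

Record the intact RNA's 1D imino spectrum. Under identical conditions, compare unlabelled fragments lacking 10, 20, 30 and 40 nt at both ends, continuing to your region. Distrust any new peak. Core peaks must survive, and these provisionally include any that a shorter fragment shows at the full-length position.

When a fragment fails, keep going. Mix your primers to make unequal cuts in 10-nt steps, including shorter pieces, since removing a leftover strand can restore native pairing.

Where neighbours bracket a change, such as extra peaks in the longer and missing peaks in the shorter, extend the shorter one nucleotide at a time with its other end fixed, even if both failed. Then try trimming that other end. One residue can decide the fold, although evidence on how often is thin.

Take the shortest fragment with every core peak and nothing new. Check its imino NOESY against the parent's and confirm binding, because matching iminos do not prove matching tertiary structure. Then label, assign, titrate and map the shifted residues.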